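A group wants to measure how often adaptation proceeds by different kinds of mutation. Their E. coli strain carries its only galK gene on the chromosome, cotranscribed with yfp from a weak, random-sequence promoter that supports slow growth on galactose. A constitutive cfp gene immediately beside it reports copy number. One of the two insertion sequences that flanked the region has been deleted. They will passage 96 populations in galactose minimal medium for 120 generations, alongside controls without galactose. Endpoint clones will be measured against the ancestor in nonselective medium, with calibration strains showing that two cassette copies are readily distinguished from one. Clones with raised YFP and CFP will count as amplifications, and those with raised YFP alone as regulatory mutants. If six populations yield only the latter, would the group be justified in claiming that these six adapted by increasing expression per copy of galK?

CFP reports the number of cfp genes, and the claim concerns the number of galK genes. The calibration shows that a doubling of the whole cassette would be seen, so poor sensitivity does not worry me. Measuring clones in nonselective medium removes temporary induction by galactose, and a general change in growth or cell size should move both colours. An amplification that collapsed during that growth would lose its YFP signal too.

But must galK and cfp always be copied together? Recombination between the two flanking insertion sequences would have duplicated the whole region with fixed ends. Deleting one suppresses that route while leaving rarer duplications whose ends can fall in many places. One that includes galK and yfp but omits or truncates cfp would raise YFP alone, exactly as a promoter mutation does.

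The genes are close, so only a small share of duplications should end there. Yet the competing events are rare too. Substitutions arise at a few times ten to the minus ten per base per generation, so a handful of useful promoter changes totals perhaps one per billion divisions. If the remaining duplications arise once per million divisions and only one in a thousand separates the reporters, the two routes are already comparable. Those duplication figures are guesses, but they show that adjacency cannot settle the matter. Once formed, a duplication can also expand rapidly by homologous recombination, and galactose rewards extra galK while giving no reward for cfp.

Such a lineage could take over a population and give only clones scored as regulatory, although expression per copy had never changed. Neither the controls without galactose nor the whole-cassette standards would expose it, and six populations could share the same route.

Promoter mutations may well explain some or all six, but I would not accept the claim from fluorescence alone. I would measure galK copy number directly in those clones by qPCR against a distant chromosomal locus, and claim increased expression per copy only where YFP has risen beyond it.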